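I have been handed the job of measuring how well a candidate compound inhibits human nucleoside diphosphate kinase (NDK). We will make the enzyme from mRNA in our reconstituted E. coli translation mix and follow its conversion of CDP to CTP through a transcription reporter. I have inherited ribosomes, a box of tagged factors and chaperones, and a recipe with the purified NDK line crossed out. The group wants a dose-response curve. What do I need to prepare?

My curve will describe the human enzyme only if nothing else makes much CTP. Crossing out NDK does not ensure that. Every stock came from E. coli, and a 0.1% impurity in a micromolar component gives me nanomolar host enzyme.

My first decision is to drop trigger factor. It can retain high NDK activity through purification that cleans other proteins, and translation runs without it. If the human enzyme turns out to need it, I will need a batch that tests clean.

I will put the other tagged proteins through two affinity columns in succession, starting with a wash of high salt and nonionic detergent. The ribosomes get two washes in buffer with 0.33 M KCl and 1% Triton X-100, then go back into low salt. Yield may fall, so I will save some original mix for expression gels.

This rests on one laboratory's preparations. I will therefore test each stock before and after cleaning for CTP-dependent ATP formation from ADP, and require an mRNA-dependent reporter signal before adding any compound.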